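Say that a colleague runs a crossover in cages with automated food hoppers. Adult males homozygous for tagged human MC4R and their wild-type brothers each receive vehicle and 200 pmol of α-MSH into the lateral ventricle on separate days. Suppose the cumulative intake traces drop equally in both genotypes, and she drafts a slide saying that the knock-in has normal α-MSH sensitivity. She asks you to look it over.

Repeat the crossover with vehicle, 40 pmol and 200 pmol before showing that slide. Males of this genotype cut their intake normally after about 200 pmol of α-MSH, yet fail to respond to about 40 pmol, which still works in wild-type animals. Continuous recording does not make up for the missing dose. Confirm that the brothers respond to 40 pmol, raising it if they don't, and test the genotype-by-dose interaction with mouse as a random effect. If the knock-ins fall behind only at the smaller amount, retitle the slide "Reduced sensitivity to α-MSH."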